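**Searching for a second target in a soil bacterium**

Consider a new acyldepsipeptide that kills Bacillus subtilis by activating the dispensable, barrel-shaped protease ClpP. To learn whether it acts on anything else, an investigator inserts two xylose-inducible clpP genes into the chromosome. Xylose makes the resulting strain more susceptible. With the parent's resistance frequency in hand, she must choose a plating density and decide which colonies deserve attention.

Plan for the parent's resistance frequency, and pilot both strains side by side. At 10⁻⁶, plating 10⁸ cells gives about 100 colonies. Multiplying frequencies across copies misleads because a single assembly-defective missense variant can lock wild-type subunits into inactive rings.

Compare ClpP levels during drug exposure, with and without xylose, since the induced native gene can overwhelm both insertions. Its mutants should resist strongly, whereas insertion mutants may resist moderately. This pattern rests on limited evidence, so sequence every copy and promoter before proposing another target.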